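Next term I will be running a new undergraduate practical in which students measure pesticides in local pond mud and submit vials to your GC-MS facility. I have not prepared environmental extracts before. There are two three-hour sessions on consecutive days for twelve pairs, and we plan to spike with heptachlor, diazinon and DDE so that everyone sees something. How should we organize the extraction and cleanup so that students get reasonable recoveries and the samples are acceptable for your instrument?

I would extract on day one, refrigerate overnight on copper granules, and finish the cleanup on day two. Pond mud often contains enough sulfur to swamp the chromatogram, and copper removes it with little work. Buy 10 to 40 mesh granules, which are much gentler on heptachlor and diazinon than fine powder.

Beforehand, air-dry, grind and sieve the mud. Have a technician freshly activate the copper with concentrated hydrochloric acid, then rinse three times each with ultrapure water, methanol and dichloromethane. Recovery and sulfur removal need checking with your mud and solvent, so run the whole practical once and send us those vials a few weeks early.

On day one, each pair weighs two 2 g portions into glass tubes with PTFE-lined caps and spikes one with 1 µg of each pesticide. Both get a surrogate such as PCB 209. Sonicate twice for ten minutes with 10 mL of 1:1 hexane and acetone, centrifuging and decanting each time. Concentrate under nitrogen and exchange into about 5 mL of hexane. Add copper half a teaspoon at a time until fresh granules stay bright, then refrigerate. Work in fume hoods and never let extracts go dry, as heptachlor is easily lost. Evaporation is the bottleneck, so arrange enough positions for 24 tubes plus two procedural blanks.

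On day two, add more copper if it has darkened further, then transfer the extract with hexane rinses. Dry over sodium sulfate, reduce to 1 mL, load onto a conditioned 1 g Florisil cartridge, and elute with 10 mL of 9:1 hexane and acetone. Concentrate to 1 mL and add an internal standard such as phenanthrene-d10. Full recovery gives 1 µg/mL, and 60 to 110% is a reasonable student target. If diazinon is low in your trial, collect a second cartridge fraction and check the copper's rinsing and dose.

If copper proves unsuitable, use sulfite (EPA Method 3660B). Dissolve 3.39 g of tetrabutylammonium hydrogen sulfate in 100 mL of water, wash three times with hexane, and add 25 g of sodium sulfite. Shake 1 mL each of extract and reagent with 2 mL of isopropanol for a minute, adding solid sulfite if no crystals remain. Shake with 5 mL of water, collect the hexane, and re-extract once.

Please submit clear, nearly colorless extracts in labeled 2 mL autosampler vials, free of water, copper and other particles, along with five standards covering 0.05 to 2 µg/mL. Keep your trial extracts as spares for any pair that loses theirs.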